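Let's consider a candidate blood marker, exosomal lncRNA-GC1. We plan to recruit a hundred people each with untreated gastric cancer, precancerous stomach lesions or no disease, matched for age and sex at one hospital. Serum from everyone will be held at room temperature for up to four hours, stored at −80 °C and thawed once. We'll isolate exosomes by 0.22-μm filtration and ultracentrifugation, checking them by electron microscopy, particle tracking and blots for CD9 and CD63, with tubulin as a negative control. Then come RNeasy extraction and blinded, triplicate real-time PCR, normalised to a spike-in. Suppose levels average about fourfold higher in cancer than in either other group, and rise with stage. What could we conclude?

We can first ask whether handling could create this pattern. Serum is rich in ribonucleases, but RNA inside vesicles is shielded by a membrane, and four hours on the bench with one thaw should cause only modest loss. To explain our result, both comparison groups would have to lose about three quarters of their RNA relative to the cancer group, with losses also tracking stage. Under one shared protocol, that is implausible.

Next, what are we measuring? Ultracentrifugation also collects some other particles, and our spike-in corrects for extraction and amplification rather than vesicle number. The rise could therefore reflect more vesicles or more RNA in each. That matters for mechanism, but either would serve as a marker per volume of serum.

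We can conclude that lncRNA-GC1 in the serum exosome fraction is raised in untreated gastric cancer, compared with both precancerous lesions and health, and is associated with stage. That makes it a credible diagnostic candidate. Since averages don't tell us how well individuals separate, we should next examine sensitivity and specificity, especially for early cancer against precancerous lesions, and test a fixed cutoff in an independent population.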